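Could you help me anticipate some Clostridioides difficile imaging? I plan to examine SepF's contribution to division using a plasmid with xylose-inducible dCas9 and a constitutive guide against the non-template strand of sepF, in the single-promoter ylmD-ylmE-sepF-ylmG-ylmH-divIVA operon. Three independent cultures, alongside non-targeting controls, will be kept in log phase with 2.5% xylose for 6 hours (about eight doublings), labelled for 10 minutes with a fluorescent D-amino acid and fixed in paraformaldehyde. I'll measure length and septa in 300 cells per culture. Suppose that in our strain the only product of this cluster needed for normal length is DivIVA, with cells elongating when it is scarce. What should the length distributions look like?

If SepF is dispensable for normal length, my first thought is that its knockdown should resemble the control. But I need to consider what dCas9 actually does. Bound to the non-template strand within sepF, it stops elongating RNA polymerase. This operon has one promoter, and ylmG, ylmH and divIVA all lie beyond the block, so their transcription will fall along with that of sepF.

Would DivIVA fall far enough to matter? It could be spared by an internal promoter, substantial read-through or a lasting protein reserve. The stated operon has no internal promoter, and an effective guide in this orientation usually represses strongly. Eight doublings would dilute pre-existing protein roughly 256-fold even without degradation, leaving only what residual transcription supplies. If repression were, say, 90%, DivIVA would approach roughly a tenth of normal well before fixation. I therefore expect it to become scarce, which in your strain causes elongation.

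I also wonder whether xylose or dCas9 itself could lengthen the cells. The induced non-targeting cultures share both, and any such effect should be small beside that of losing a protein needed for normal length.

So I expect all three sepF-targeted cultures to shift towards longer cells, with a higher median and probably a broader distribution with a longer right tail, while the controls stay near normal. The size of the shift and the number of septa per cell cannot be fixed from these facts. The elongation would come from DivIVA depletion, although it would look like evidence that SepF is needed for division. To separate them, I would express divIVA from another locus during the knockdown, which should restore normal length, whereas guide-resistant sepF alone should not. An in-frame sepF deletion that preserves downstream expression should also give normal lengths.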